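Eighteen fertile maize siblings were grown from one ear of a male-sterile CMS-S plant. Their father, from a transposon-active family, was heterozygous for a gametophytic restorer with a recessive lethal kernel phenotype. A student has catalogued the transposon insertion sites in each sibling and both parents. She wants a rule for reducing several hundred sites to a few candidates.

Every sibling came from a pollen grain that had to be restored, by whatever mutation. Because many loci can mutate to restore, some fraction e of successful grains carries a new restorer in place of the father's.

For independent events, the number X of siblings lacking the causal insertion is binomial: P(X = j) = C(18, j) × e^j × (1 − e)^(18 − j).

Take e = 0.03 as a placeholder until further genotyping measures it. Then P(X = 0) is only 58%, which is the success rate of demanding unanimity. Permitting one absence gives 90%, and permitting two gives 98%, the first value above 95%. She should therefore retain paternal insertions found in 16 or more siblings. An unlinked heterozygous site passes with probability 172/2^18, under 0.1%.

The same model predicts that exceptions will usually complement the original mutation. After checking them by PCR, she should cross them to known CMS-S heterozygotes. Normal kernels support a new restorer, whereas about half defective kernels challenge the candidate. Surviving sites still need recombination mapping and independent alleles.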